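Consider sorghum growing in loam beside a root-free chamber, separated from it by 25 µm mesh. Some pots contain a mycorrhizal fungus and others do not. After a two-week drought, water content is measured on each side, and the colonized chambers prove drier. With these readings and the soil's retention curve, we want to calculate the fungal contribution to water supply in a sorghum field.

Measure fungus-free baselines with and without mesh before subtracting treatments. Neglecting gravity, flux q through resistances in series requires a head difference

Δh = q(R_soil + R_contact).

Drying can raise R_contact, leaving controls wet. Hyphal bridging would lower it, but undivided soil already has R_contact = 0. Subtraction can therefore count an artifact as a benefit.

Evaporating cores with paired tensiometers supply Δh for both cases at comparable flux and moisture. Add each to the root-side head and convert to water content. Controls should match the mesh baseline, and only drying beyond the other suggests added benefit. Bridging remains an inference from sparse evidence.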